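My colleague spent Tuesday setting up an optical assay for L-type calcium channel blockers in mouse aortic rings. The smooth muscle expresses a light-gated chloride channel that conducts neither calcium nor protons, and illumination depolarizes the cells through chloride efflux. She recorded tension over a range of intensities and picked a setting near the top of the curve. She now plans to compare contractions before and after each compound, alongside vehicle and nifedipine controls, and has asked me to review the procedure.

Keep the near-maximal setting and run the screen as she proposes. A large, reproducible contraction makes inhibition easy to measure.

Strong illumination becomes a problem when the muscle expresses ChR2(H134R). That channel apparently lets in enough calcium under bright light to sustain force with the L-type channels blocked, and its proton conductance can alkalinize the cells. Such preparations need an intensity ceiling derived from light-response curves with and without a saturating blocker. Her opsin passes neither ion. Opening more of it adds depolarizing current without providing a calcium or proton pathway of its own, so that ceiling need not apply, and dimming the lamp would sacrifice useful signal.

The usual procedure is sufficient.

1. Measure irradiance where the rings sit, and keep it the same across chambers and days.
2. Equilibrate fresh rings at a consistent resting tension and confirm their viability with KCl. Wash until tension returns to baseline.
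3. Illuminate until force reaches a plateau, allow recovery, and repeat to establish a reproducible reference response.
4. Incubate with compound or vehicle, then deliver the same light stimulus. Give separate rings 1 µM nifedipine as the routine positive control.
5. Subtract resting tension and calculate the fraction remaining, R = T(after)/T(before). Correct for drift by reporting percentage inhibition as 100 × [1 − R(compound)/R(vehicle)].
6. Repeat across concentrations and fit inhibition curves, treating animals as the independent replicates.
7. Check that the compounds tolerate the illumination, for example by comparing exposed and unexposed solutions against KCl contraction.

She should confirm promising compounds by recording calcium currents, as in any tension-based screen, because a drug can relax an artery at several points besides the L-type channel.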